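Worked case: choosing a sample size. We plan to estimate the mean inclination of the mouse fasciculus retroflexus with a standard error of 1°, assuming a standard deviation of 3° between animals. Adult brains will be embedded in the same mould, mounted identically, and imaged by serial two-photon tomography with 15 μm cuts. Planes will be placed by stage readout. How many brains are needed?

The usual calculation gives nine, but every replicate will pass through the same directional process. Averaging reduces errors that vary, and preserves any that are shared.

Here the shared error would be gradual sideways drift, probably driven by the blade. Barely visible between adjacent planes, it can total a few hundred microns, mostly on one axis. Nine brains could yield a precise mean that is several degrees wrong in that direction.

Nine will suffice only once this imitation of tilt is removed from each volume. Cast every brain with 90 μm fluorescent agarose beads, a few hundred per plane. Each sphere marks one lateral position through several sections. Match the bead centres between planes, solve for the full set of offsets with one fixed at zero, and subtract them. Check that held-out beads show no systematic lean, then average the nine corrected angles.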